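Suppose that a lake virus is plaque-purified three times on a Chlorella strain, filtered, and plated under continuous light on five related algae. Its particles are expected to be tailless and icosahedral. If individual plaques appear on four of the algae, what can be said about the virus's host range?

The inference rests on serial picking having delivered one kind of infectious particle. Wherever a second kind survives, the preparation grows on everything that either can infect, and the plaques don't reveal which was responsible. Here, some of the four algae might support only a companion, making the named virus seem less selective than it is.

Among bacteriophages, two unrelated types can remain after three purifications, for reasons not yet established. For algal viruses this is a suspicion to test, and meanwhile the four hosts belong to the stock.

Assemble its sequence reads de novo, inspect each well-covered contig, and look for mixed bases. Measure capsids by electron microscopy, remembering that different viruses may look alike. With tailed phages, tape measure gene lengths help to match genomes to particles, but tailless particles offer no such aid. Identify plaques on all four algae by genome-specific PCR, with uninfected lawns as controls.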